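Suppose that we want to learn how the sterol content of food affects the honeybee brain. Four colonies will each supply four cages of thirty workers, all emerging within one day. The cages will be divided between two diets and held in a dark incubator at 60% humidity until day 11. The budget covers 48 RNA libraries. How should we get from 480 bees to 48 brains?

The candidates seem interchangeable because they are equally old. Yet age measures only elapsed time, and individuals pass through developmental changes at their own pace. Where such a change strongly affects the tissue under study, a group's average depends on how many of its sampled members have made it.

For these workers, the change is behavioral maturation. An accidental excess of mature bees on one diet would yield a convincing list of "sterol-responsive" genes, and even an equal mixture adds variation that can conceal real ones.

Workers become nurse-like or forager-like by day 8 despite dark confinement, with the forager-like share ranging from none to over half of a cage's sample. Each bee must therefore be classified before her brain is chosen.

Collect perhaps ten per cage at random, along with hive nurses and returning pollen foragers. Record body and gut weights, and score the hypopharyngeal glands blind, from 1 (degenerated) to 5 (fully developed). Store brains and unwashed, gutted bodies at −80°C. Extract each body in hexane for ten minutes, concentrate to about 100 µL, and measure cuticular hydrocarbons by gas chromatography–mass spectrometry. Cluster their relative abundances, label the clusters using the hive bees, and confirm that forager-like bees average lower weights and gland scores.

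Next, test whether diet affects state. If so, select randomly and report adjusted and unadjusted analyses. If not, take 24 brains per diet with matching proportions of each state, and keep state in the expression model.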